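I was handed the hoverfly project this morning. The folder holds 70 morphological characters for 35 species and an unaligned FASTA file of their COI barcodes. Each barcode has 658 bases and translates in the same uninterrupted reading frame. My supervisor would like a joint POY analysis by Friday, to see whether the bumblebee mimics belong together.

Could the morphology bend the alignment here? That happens with length-variable ribosomal RNA, where direct optimization can slide bases toward whichever tree anatomy prefers and so mask disagreement. For that kind of gene I would first anchor whatever secondary structure could settle. But I have a coding gene of constant length and intact frame, so the codons already tell me which bases correspond. Nothing needs folding or dividing into helices. I'll do the ordinary combined run, with equal costs and morphology at unit weight, and look at where the mimics fall.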